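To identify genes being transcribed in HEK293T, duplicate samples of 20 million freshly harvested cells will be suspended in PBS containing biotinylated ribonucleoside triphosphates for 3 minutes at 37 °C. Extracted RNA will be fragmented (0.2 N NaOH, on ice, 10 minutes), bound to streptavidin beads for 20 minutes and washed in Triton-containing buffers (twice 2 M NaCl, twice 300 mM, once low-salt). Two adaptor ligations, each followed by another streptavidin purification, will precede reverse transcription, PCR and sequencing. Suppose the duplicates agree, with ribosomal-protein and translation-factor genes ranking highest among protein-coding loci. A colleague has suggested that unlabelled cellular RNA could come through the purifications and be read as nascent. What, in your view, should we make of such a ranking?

My first instinct is that three streptavidin purifications with high-salt washes should leave very little unlabelled RNA. But that only makes carryover negligible if there is labelled RNA to outnumber it. These cells are intact and in PBS, and highly charged biotinylated triphosphates do not appreciably cross the plasma membrane. Run-on labelling needs permeabilised cells or nuclei, and the Triton here arrives only after extraction. I expect almost no labelling beyond a few damaged cells, leaving PCR to amplify whatever sticks to the beads.

Does agreement between duplicates help? They share the same abundant RNAs and the same background, so the error repeats instead of cancelling. Nor does it cancel between genes, because carryover scales with abundance, which reflects stability as well as synthesis. Ribosomal-protein and translation-factor mRNAs are abundant and stable, so they would lead a background library, although their genes are certainly transcribed too.

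I think the colleague is probably right, and the ranking mainly reflects steady-state RNA. I would check for exon-dominated, spliced reads with few introns and no promoter-proximal peaks. Then I would repeat with permeabilised cells or nuclei in run-on buffer containing magnesium and sarkosyl, alongside a no-biotin control that should yield far less library.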